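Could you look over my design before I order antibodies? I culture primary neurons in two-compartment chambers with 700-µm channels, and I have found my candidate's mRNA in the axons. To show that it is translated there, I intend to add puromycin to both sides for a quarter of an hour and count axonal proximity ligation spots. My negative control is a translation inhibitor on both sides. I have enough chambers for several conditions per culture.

The main change is to keep puromycin off the cell bodies in your test condition. Labelling them can produce axonal spots within your pulse, even through channels that long, and your inhibitor would erase those too.

Divide each culture four ways:

1. Pulse the axons only. Image the somatic side as well, and accept the chamber only if it is practically free of signal.
2. Pulse the somatic side only. Confirm spots there, then count those in axons to measure crossover.
3. Pretreat the axons with inhibitor, then pulse them to obtain background.
4. Give the axons siRNA against your candidate for roughly 24 hours, then pulse them. Spots should decline.

Use equal pulses, hold the treated side at lower volume and fix without delay. Normalise to tubulin-positive area at matched distances, and repeat in independent cultures.

You have support for local synthesis if group 1 exceeds group 3, especially if it also exceeds group 2. If crossover is substantial, shorten the pulse and remeasure. Little is known about how it varies between proteins, so don't borrow a correction factor.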